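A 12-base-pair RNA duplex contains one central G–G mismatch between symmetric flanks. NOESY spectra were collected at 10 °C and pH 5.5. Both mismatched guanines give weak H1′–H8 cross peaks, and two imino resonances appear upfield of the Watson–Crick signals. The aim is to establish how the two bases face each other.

NOE intensity follows r⁻⁶, so syn guanine (2.5 Å) should exceed anti (3.7 Å) about tenfold. But paired guanines often trade syn and anti roles, broadening that strong peak until both look anti. The anti imino bonds to a carbonyl, while the exposed syn imino survives in cold acid, so both appear upfield.

Therefore, start from an exchanging Hoogsteen pair. To test it, substitute N1-methylguanosine for one guanine, blocking imino donation and trapping that residue syn. Expect its C8 roughly 4 ppm downfield of anti values, the exposed imino gone, and other iminos barely moved.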